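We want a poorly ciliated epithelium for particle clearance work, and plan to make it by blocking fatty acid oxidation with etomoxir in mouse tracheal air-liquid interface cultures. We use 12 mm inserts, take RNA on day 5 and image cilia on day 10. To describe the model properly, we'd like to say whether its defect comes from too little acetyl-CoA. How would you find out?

The natural move is to supply a precursor and watch for recovery. That makes one readout report two things, though: the benefit of refilling a pool and the precursor's own effects. If they pull in opposite directions, a correct explanation can look wrong.

Your likely precursors, acetate and citrate, can each prevent mouse airway differentiation at 5 mM with the pH corrected, perhaps because their products restrain fatty acid oxidation. You could end up describing the model as independent of acetyl-CoA when it isn't. Support for this effect is slim, and labs' experiences are mixed, so establish what your cells do.

Set up vehicle, etomoxir, supplement and both in at least three independent cultures, with equal pH and sodium and a day 0 reference. Start with the supplement-only RNA. If it resembles the etomoxir RNA, the rescue cannot answer your question. Reduce the dose, and measure acetyl-CoA only once you have one that spares differentiation.

Independently, try to create the defect without etomoxir by inhibiting SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA, from the start of differentiation. Fewer ciliated cells in a healthy day 10 layer would fit a shortage. Some labs see that and others don't, so if cilia look normal, verify depletion through histone acetylation and try knockdown or BMS-303141 before believing it.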